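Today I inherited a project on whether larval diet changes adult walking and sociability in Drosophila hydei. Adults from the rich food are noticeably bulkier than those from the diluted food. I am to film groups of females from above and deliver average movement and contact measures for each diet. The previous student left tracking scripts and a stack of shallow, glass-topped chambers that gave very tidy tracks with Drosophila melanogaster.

These tracks will come from animals responding both to their upbringing and to the space between floor and lid. Shallow chambers give tidy tracks by preventing overlaps, but they can also change walking. In melanogaster, a low lid disturbs locomotion more in females, probably because of their size. My bulkier flies could likewise show a chamber effect that I would blame on diet.

Height therefore comes first. I would use 3 mm for ordinary melanogaster, but that advice rests on one strain, and hydei is larger. I need a pilot.

1. I will film independent groups from each diet at two heights, starting with 3 and 4 mm and watching for parallax in the taller chambers.

2. I will hold fly number constant and use even visible light. Each chamber will contain one sex, genotype and diet, and each video will supply one average per metric.

3. I will separate edge from centre where the occupancy peak along the wall ends, so that pooling cannot bury a central effect.

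4. For each diet and metric, I will subtract the taller chamber's mean from the shallower chamber's mean and divide by the larger standard deviation. This is d, for which magnitudes around 0.2 are small and around 0.8 are large.

5. I will regress rich-diet d on diluted-diet d, once across movement metrics and once across social ones. A slope far from one suggests unequal sensitivity. Both diets could also suffer equally, so I will inspect d directly, especially for straightness and central movement. If height matters, I will favour the taller chamber and check it against another height.

More headroom may bring more identity swaps, which group averages should largely tolerate. I will confirm that by correcting several videos, and save full correction for any later questions about individuals.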